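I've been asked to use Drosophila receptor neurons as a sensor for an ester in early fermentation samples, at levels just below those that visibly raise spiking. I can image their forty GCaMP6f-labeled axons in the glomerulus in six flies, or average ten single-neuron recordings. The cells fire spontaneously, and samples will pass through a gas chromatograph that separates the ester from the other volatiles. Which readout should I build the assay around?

Interference from ethanol would be the obvious fear, but the column separates it from the ester. What remains is a choice between reading replicate sensors singly and reading a whole bundle on every exposure. Near a detection limit, each sensor's background chatter swamps its response, while a bundle's uncorrelated chatter partly cancels.

Ten electrode recordings give me ten sensors, and six glomeruli give me 240. That offers up to about a fivefold gain in signal-to-noise ratio, before optical noise and correlations take their share. With electrodes I might score early samples as negative and date ester production too late.

I'll start with imaging, because undetectable spiking doesn't imply undetectable terminal calcium. The advantage probably comes from pooling and isn't established across odors, so I must calibrate it with ester standards and solvent blanks. I'll treat the labeled glomerulus as a single region, average repeated injections within each fly, and use only the range where ΔF/F exceeds the blank and tracks concentration. To learn whether prolonged exposure dulls the receptors, I'll also compare spike dose-response curves before and after it. Adaptation can reduce firing while leaving terminal calcium undiminished.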